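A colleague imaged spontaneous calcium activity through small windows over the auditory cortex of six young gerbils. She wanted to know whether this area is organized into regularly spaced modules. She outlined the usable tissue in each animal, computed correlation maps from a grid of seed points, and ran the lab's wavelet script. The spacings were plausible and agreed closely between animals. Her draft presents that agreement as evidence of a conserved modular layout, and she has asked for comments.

The agreement cannot yet support that claim. A wavelet search names a best wavelength whether or not anything repeats. When correlation is high across a window, masking leaves a plateau, and the fit can lock onto its edges. Similar windows then give similar answers.

The missing analysis is to fill each gerbil's outline with a constant correlation and run the script with the same seeds, filters and search range. If the script subtracts the mean, use a smooth, nonperiodic decay with matched noise, since a constant would vanish. Average the local wavelengths to get one real and one null value per gerbil. Compare the six pairs with a paired test, and report both means and the confidence interval of their difference.

She should also look for repeating patches and plot correlation against distance, using broad filtering because a narrow passband can create ripples. Modules should produce a dip and a rebound.

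If patches repeat and the estimates depart from the null, she can report a spacing. Otherwise, the draft should say that spacing could not be established, which leaves open whether modules exist.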